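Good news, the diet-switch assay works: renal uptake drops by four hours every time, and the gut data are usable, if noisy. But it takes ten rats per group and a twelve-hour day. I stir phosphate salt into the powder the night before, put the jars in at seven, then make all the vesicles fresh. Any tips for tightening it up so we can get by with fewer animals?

My best bet is that much of your scatter comes from how much each rat eats, and when. If seven is around lights-on, some will be full and barely touch the jar. Train them for five to seven days to eat their baseline powder in a fixed morning window, ideally on a reversed light cycle and with the restriction covered by your approval. On the day, offer a weighed meal small enough for all to finish within an hour, perhaps 4 to 5 g, and weigh leftovers. Controls get the same meal with sodium matched as chloride, or potassium if that's your salt. Gavage gives a more exact dose if intake stays uneven, but adds stress and changes absorption.

Make one batch of diet for the whole series. Check your salt first, because NaH2PO4 or KH2PO4 alone also adds acid, which a chloride control doesn't match. Blend dibasic and monobasic salts (about 60:40 by moles for pH 7.2), and adjust until all diets have the same pH in water slurries. Grind the salt, blend it into a little powder, then keep doubling with more powder, because stirred crystals distribute poorly. Assay a few scoops to check. Stagger the jars by 10 to 15 minutes, alternating groups, so every rat is sampled at four hours.

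To shorten the day, snap-freeze kidney cortex and mucosal scrapings, store them at minus 80, and prepare vesicles later in balanced batches. Compare fresh and frozen halves from a few rats first, especially for gut. If frozen tissue loses activity, freeze finished vesicles in single-use aliquots, or do gut fresh and kidney later.

For the gut, take the same measured segment each time, since transport falls steeply along the rat intestine. Run triplicate or quadruplicate filters at an early, linear time point, with sodium-free blanks. Brush border enzyme enrichment and sodium-dependent glucose uptake will flag poor preparations. Acidic diets may raise gut uptake, though this is unsettled, so before crediting any rise to phosphate, run acidic and pH-matched versions beside your control.

Before cutting numbers, use your existing data to see whether variation lies mainly between filters, days or rats, and include day as a block in the analysis. Six per group gives about 80% power for a difference of 1.8 standard deviations, which may well cover the kidney. The gut will probably need more, so use the larger groups only when it is the main question.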